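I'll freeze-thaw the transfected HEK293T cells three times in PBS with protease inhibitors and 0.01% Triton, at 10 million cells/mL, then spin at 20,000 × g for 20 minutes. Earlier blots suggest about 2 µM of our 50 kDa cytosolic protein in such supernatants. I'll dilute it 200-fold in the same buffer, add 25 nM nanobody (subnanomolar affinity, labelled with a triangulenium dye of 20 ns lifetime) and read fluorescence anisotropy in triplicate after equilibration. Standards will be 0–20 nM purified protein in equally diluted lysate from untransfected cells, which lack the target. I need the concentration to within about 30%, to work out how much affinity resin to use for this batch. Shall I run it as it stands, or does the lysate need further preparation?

Anisotropy reports how far the dye rotates before emitting, so I need binding to slow it measurably, and to do so equally in sample and standards.

A 200-fold dilution gives about 10 nM target. With 25 nM nanobody and subnanomolar affinity, nearly all of it binds, occupying about 40% of the probe. That is mid-curve, and a blot estimate wrong by twofold would still just fit.

Is the size change visible? I expect rotational correlation times near 6 ns for the free nanobody and 25 ns for the 65 kDa complex. With a 20 ns lifetime, those give about 0.23 and 0.56 of the limiting anisotropy. Local dye motion will shrink that gap, but there is ample room, and the standards calibrate it along with any brightness change.

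Could the lysate mimic binding? The spin leaves ribosomes and small vesicles, but I end up with only 50,000 cell equivalents per mL, or roughly 10 µg/mL protein. That cannot appreciably change viscosity, and the standards share any scatter, autofluorescence or nonspecific binding. Triton at 0.01% is about 0.16 mM, slightly below its critical micelle concentration, and is also matched.

What the standards might miss is cellular partners on the target, which could enlarge the complex and inflate the reading, or cover the epitope and hide it. However, 2 µM from ten million cells per mL is about 100 million copies per cell. Hardly any specific partner could occupy much of that, and dilution to 10 nM favours dissociation of weak complexes with abundant proteins. Intrinsic oligomerization should be shared by the purified standard. Large aggregates will pellet, and protein lost there would not reach the resin anyway.

A 30% tolerance means about 3 nM, or 12% of the full free-to-bound span. I expect that to be around 0.01 anisotropy units, against typical reading errors of a few thousandths.

I'll run it as it stands, with no further lysate preparation.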